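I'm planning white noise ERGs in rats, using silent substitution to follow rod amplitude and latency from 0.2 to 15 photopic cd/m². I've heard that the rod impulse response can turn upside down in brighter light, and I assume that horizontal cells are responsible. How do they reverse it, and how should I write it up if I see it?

Establish first whether it reverses in your rats, since laboratories get different results. In a few animals, run rod-isolating and cone-isolating stimuli twice each at 0.2 and 15 cd/m², matching mean luminance and chromaticity. Cross-correlate each recording with the targeted pigment's excitation, preserve the sign, and plot it over a steady-background recording analysed the same way.

In anaesthetized mice expressing human L-opsin, the nominal rod response looks like an inverted cone response at roughly 2.5 to 10 cd/m². Rats may behave differently. Your mechanism is plausible, but treat it as a hypothesis. Rods and cones might interact with a change of sign, conceivably through horizontal cells, yet incompletely silenced cones could also produce such a trace.

If a reversal repeats and exceeds noise, test intermediate levels to find its onset. I would sort traces by polarity before measuring peaks, comparing each with the dimmest rod response and the negated cone response at its own luminance. Build your rod curves from the repeatable, normally shaped traces, and present reversed ones separately, without attributing them to horizontal cells.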